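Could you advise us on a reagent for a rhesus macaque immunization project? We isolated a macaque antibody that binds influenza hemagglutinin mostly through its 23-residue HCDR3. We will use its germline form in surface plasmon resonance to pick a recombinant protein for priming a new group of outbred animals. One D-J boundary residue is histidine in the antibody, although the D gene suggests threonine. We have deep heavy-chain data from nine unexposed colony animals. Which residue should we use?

Every animal builds its own junctions by trimming gene ends and adding nucleotides, so the commonest boundary residue may be neither histidine nor threonine. Alignment only addresses your source animal's history, and keeping histidine could exaggerate binding.

Let the nine repertoires decide. After reverting clearly templated D and J residues, make an amino acid query spanning the D motif to the anchored end of HCDR3, with spacing intact. Put a wildcard at the boundary, accept germline or mature residues at mutated D sites, and leave the V-D junction open. Start with 23-residue loops and add neighboring lengths if necessary.

Count each clonotype once per animal, then divide each amino acid's count by the total. Use the most frequent of all twenty, even if you expect weaker binding. Check that it recurs across animals and still leads with any one removed, and call sparse or close counts uncertain.

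This extends limited human sequence and binding evidence to macaques, so test your preferred protein against several natural macaque junctions before immunizing.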